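A patch pipette is a fine glass tube meant to eavesdrop on a neuron. In a culture dish, however, its arrival is itself a stimulus, sending a wave of calcium through some nearby cells and leaving them unusually excitable for minutes. Listen too soon, and you partly hear your own entrance.

Plant scientists meet something similar when they use bacteria to ferry test genes into cotton. The seedlings mount a wound response, which is greatest with the strains that yield the most signal. The machinery differs, but in both fields gaining access to a living cell changes it.

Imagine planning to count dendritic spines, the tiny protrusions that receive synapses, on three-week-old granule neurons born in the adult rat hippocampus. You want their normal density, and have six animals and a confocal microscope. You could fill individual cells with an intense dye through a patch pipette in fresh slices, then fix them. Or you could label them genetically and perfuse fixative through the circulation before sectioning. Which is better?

The first option intrudes while the cells can still answer back, combining the pipette's touch with the delivery of foreign material. As with cotton, a strong signal says nothing reassuring about that intrusion. In mice, such young neurons can show about 45% lower spine density after filling than after perfusion, despite vivid labelling. Their spines may retract, even though slicing adds spines in the nearby CA1 region. In rats this remains a suspicion, but the cells could look much less connected than they are.

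Choose perfusion, with a bright marker targeted to spines. If later experiments require fills, first divide filled density by perfused density in a pilot matched for cell age and dendritic layer. The mouse shortfall is roughly proportional across groups, so compare any treatments as ratios within one method, and quote normal density from the perfused brains.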